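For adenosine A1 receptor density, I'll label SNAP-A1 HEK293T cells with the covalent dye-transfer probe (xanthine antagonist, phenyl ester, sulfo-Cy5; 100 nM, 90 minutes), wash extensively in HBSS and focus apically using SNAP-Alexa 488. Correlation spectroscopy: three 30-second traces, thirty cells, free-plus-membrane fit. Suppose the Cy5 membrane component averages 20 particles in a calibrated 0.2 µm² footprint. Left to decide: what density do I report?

Density follows from dividing the membrane particle number by the footprint, so 20 particles in 0.2 µm² gives 100 per µm². What needs examining is whether those particles represent receptors.

Probe lodged in the bilayer, or dye transferred to bystander proteins, could contribute a slowly diffusing signal. To change the result materially, it would have to supply tens of particles per µm² after washing. That is unlikely with this chemistry. Sulfo-Cy5 is charged and partitions poorly into membranes, extensive washing removes unreacted probe, and the fit separates residual dye in solution by its much faster diffusion. Transfer from the phenyl ester depends on the high local concentration created when the xanthine binds beside a receptor nucleophile, so reaction with unrelated proteins at 100 nM should be minor against an overexpressed target. Pretreatment with excess unlabelled A1 antagonist would measure that background, but nothing given justifies subtracting any.

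The other consideration is that correlation spectroscopy counts independently moving fluorescent objects. Unlabelled and immobile receptors are missed, and a cluster moves as one particle. Ninety minutes with a high-affinity probe at 100 nM should label a substantial share of surface receptors, and the SNAP dye occupies a separate site, so it does not compete. These limits define what the figure means, and converting it to total receptor molecules would require separate measurements of labelling efficiency, brightness and mobile fraction.

The value to report is about 100 particles per µm², described as the density of mobile, Cy5-labelled A1 receptor particles in the apical membrane, with the spread across the thirty cells.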